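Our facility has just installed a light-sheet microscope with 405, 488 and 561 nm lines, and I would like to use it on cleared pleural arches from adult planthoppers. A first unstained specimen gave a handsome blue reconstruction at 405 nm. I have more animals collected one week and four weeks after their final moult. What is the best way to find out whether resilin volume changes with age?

That blue reconstruction includes chitinous cuticle, which fluoresces at 405 nm in a light sheet just as in a confocal. Cuticle growth could therefore pass for extra resilin. Before clearing, soak the arches overnight in PBS with 1% Triton X-100 and 0.01 mg/ml Acridine Orange. Measure resilin from the dye (488 nm excitation, 520–580 nm emission), setting the background with an unstained arch. Use 405 nm excitation and 410–465 nm emission for the remaining cuticle. The dye can bind other things, so verify its pattern at both ages against ultraviolet photographs taken before staining.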